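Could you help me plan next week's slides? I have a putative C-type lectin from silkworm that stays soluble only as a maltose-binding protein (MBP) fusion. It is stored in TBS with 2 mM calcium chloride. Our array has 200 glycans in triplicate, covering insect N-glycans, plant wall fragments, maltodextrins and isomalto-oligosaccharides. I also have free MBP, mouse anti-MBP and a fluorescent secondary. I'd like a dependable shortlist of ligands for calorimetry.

Your most important addition is maltotriose. MBP will bind the maltodextrins, and possibly the isomalto series, putting false ligands on your shortlist.

Maltose is the obvious blocker, but even 10 mM, about 10,000 times its Kd, can leave signals on maltotriose and longer chains. These bind MBP more tightly, and dense printing and antibody clustering probably help them hold on. Competition weakens single-site affinity by 1 + [competitor]/Kd, so maltotriose (Kd about 0.16 µM) is roughly six times as effective as maltose (about 1 µM).

1. Make binding buffer from TBS at pH 7.4, your 2 mM calcium chloride, 0.1% BSA and **10 mM maltotriose**.
2. Preincubate the fusion in it for 15 minutes. Precomplex with both antibodies to strengthen weak signals, then incubate on the slide as usual. Any separate antibody incubation also needs maltotriose.
3. Wash twice in calcium-containing TBS with 0.01% Tween-20 and once without detergent, including **1 mM maltotriose each time**. Spin dry and scan.
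4. In parallel, run free MBP with and without maltotriose, at the fusion's molarity and with identical detection. Maltodextrin signals should appear without competitor and disappear with it. Look hardest at the long chains.
5. Confirm that your antibody recognizes sugar-bound MBP, since otherwise a blank control means little.
6. If the tag still binds, raise the maltotriose in the washes or lower the protein concentration.
7. Shortlist only glycans positive in all three spots and negative in the blocked MBP control.

Support for this recipe is limited and qualitative, particularly for the washes. It comes from work in PBS, so step 4 is your check that it transfers to TBS.

Finally, maltotriose could inhibit a lectin that recognizes glucose or α-glucans. Testing that possibility would require another solubility tag or removal of MBP, and incomplete cleavage can cost considerable yield.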